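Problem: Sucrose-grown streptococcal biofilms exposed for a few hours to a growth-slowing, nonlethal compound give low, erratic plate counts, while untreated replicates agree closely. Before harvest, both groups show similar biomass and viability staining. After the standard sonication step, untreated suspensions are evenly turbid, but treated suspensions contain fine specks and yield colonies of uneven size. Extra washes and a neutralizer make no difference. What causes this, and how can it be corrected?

The likeliest cause is incomplete dispersal. Each clump yields one colony, explaining the specks, uneven colonies and low counts. Stress can toughen Streptococcus mutans biofilms within hours, apparently by inducing a surface lectin that binds cells to matrix glucans, so sonication that disperses controls leaves clumps. Whether other streptococci do this is uncertain, and tougher chains are also possible.

Compare sonicated suspensions by phase contrast, then correct what you find:

- For clumps, vortex with glass beads and sonicate in short bursts on ice. Calibrate on the most resistant treated condition, choosing the shortest duration where clumps disappear and counts plateau without untreated counts falling.
- If specks persist, digest with dextranase and mutanase at 37 °C before sonicating.
- For long chains, use gentle probe sonication, since glucanases will not separate them.

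Process both groups identically. If dispersal remains poor, compare them by viability qPCR. If well-dispersed samples still count low, incubate plates another two days to recover slow or injured cells.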